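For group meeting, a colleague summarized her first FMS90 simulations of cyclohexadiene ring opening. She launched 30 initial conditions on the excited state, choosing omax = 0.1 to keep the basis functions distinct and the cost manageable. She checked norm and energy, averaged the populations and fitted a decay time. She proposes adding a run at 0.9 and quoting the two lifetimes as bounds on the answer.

These two runs need not bracket the answer, because both lifetimes may be too long. Her present setting discards any back-propagated child whose absolute overlap with an existing function reaches 0.1, which can eliminate useful routes to the ground state. The proposed setting eases that restriction, but FMS90 also takes omax as the minimum parent-child overlap at the spawning point. At 0.9, only children nearly identical to their parents qualify. The runs could even agree while missing spawns for opposite reasons, and her conservation checks would give no warning.

I recommend replacing the fit with one obtained at 0.5, reusing her initial conditions. Companion runs at 0.4 and 0.6 will show whether this lightly tested range suits her molecule. Should they diverge, she needs to record how many children were admitted and which overlap test stopped the others.

Her summary should also justify csthresh, which can have a larger effect. Low-threshold pilots will show where the coupling peaks begin, and spawning should start there. Finally, she should confirm that poptospawn does not exceed 0.01.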